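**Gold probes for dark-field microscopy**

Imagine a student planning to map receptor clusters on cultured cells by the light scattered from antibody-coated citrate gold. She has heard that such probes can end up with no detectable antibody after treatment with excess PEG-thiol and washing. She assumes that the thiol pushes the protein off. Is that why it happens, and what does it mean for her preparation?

Unmodified antibody can indeed be undetectable after those steps, whichever instrument later views the particles. Displacement is only one possible explanation, since the protein may also adsorb poorly from the outset. A sulfur-terminated PEG linker keeps about half the input attached, probably through a gold-sulfur bond.

Experience varies across laboratories, so she should compare her fully washed probes with antibody-free gold on a dot blot of the receptor. Clear, specific binding lets her start imaging. Failing that, she should couple the antibody to OPSS-PEG-SVA, add it to bare gold, and then backfill and wash.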